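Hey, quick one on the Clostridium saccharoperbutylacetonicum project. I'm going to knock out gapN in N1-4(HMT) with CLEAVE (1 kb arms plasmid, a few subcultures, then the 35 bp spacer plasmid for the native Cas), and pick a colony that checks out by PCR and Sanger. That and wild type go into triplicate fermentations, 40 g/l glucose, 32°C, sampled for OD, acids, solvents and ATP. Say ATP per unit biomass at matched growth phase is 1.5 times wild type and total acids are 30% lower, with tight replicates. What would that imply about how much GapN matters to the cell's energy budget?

I'd first ask whether the editing suits this organism. CLEAVE was developed in this species and uses its own Cas machinery to kill unedited cells, so off-target mutation should be rare. A spontaneous mutation could hitchhike in one colony, but it would have to raise ATP substantially after only a few subcultures. The familiar passage problem, degeneration, usually increases acids, the opposite of your result.

Next I'd consider OD, which represents biomass only if the cells are similar. Solventogenic clostridia swell and store granulose, but at matched phase I doubt that would produce a 50% difference. Microscopy and a dry weight would check it.

The mechanism also fits. GapN makes NADPH while bypassing the ATP-producing phosphoglycerate kinase step, so deleting it recovers one ATP per rerouted triose, plausibly reducing the need for acid-linked ATP production.

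I'd therefore read this as GapN having a substantial influence on the energy budget, with its loss raising the ATP pool and reducing net acid accumulation. Complementation would confirm the attribution. I wouldn't convert 1.5-fold into a share of glycolytic flux or ATP yield, because the pool turns over in seconds and reflects consumption as well as supply.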